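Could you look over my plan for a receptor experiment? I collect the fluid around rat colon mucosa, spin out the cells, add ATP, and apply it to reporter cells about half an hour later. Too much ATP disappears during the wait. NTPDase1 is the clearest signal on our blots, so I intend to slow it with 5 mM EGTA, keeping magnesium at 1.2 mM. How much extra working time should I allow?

You might lose time. In the soluble mixture from bladder lamina propria, despite prominent NTPDase1, those conditions accelerate ATP hydrolysis and halt ADP hydrolysis. Accumulating ADP could also stimulate your reporters. Results from other groups are inconsistent, so test your fluid first.

Exchange matched aliquots into calcium-plus-magnesium buffer or your EGTA buffer. Run 2 µM etheno-ATP and etheno-ADP in separate tubes at 37°C, taking HPLC samples every two minutes initially and continuing for an hour. Adopt EGTA only if ATP really lasts longer without troublesome ADP buildup.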